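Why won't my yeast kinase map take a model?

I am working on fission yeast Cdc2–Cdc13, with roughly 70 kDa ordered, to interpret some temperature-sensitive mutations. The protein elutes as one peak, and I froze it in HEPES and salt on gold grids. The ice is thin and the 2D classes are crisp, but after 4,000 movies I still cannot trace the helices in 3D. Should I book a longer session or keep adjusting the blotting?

Look at your angular distribution first. Small CDK–cyclins can lie almost entirely on one face, probably at the air–water interface. That gives crisp classes but a map smeared along the viewing direction, and extra movies mostly repeat the same information. A 30° tilt of a single view still misses half of Fourier space, while detergents often need severalfold more protein. If one direction dominates, make new grids as follows.

1. Get a cryo-EM additive peptide. The one to ask for resembles the amino terminus of cyclin B1 and has 21 residues, five lysines, no aromatics and a charge near +4. Lookalike peptides are untested.
2. Dilute your complex to about 0.4 mg/mL using 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂.
3. Working on ice, add any ligand, set aside a control, and supplement the rest with 200 µM peptide. This is the essential change.
4. Put 4 µL on plasma-cleaned R1.2/1.3 holey gold at 5 °C and 100% humidity. Plunge after a 1–2 second blot.
5. Record at least 500 movies per condition, running 2D classification and 3D refinement live. Compare viewing angles and directional resolution. Do not start the long session without broad coverage and unstreaked helices.
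6. Collect at 300 kV with roughly 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Approaching 2.3 Å may take tens of thousands of movies.
7. Ask whether any unassigned density is the additive, particularly where substrates dock.

Should the bias survive, consider removing flexible regions, and after that try detergent or tilting.

The peptide may compete for the interface, but this is unproven, and support for the method comes from a single laboratory. It has not been shown to beat the other rescues. Your control will tell you whether it helps the yeast complex.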